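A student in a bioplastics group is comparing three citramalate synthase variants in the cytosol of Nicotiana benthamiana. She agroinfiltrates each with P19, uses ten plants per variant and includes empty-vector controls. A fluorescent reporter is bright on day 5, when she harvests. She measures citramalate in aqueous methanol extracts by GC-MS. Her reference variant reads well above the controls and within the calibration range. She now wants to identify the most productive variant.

Question 1. When does sampling at peak expression give a misleading comparison of constructs?

Answer. It misleads when the product accumulates too slowly to be measured by then. The cytosolic pathway to poly-3-hydroxybutyrate (PHB) is such a case. Reporters are strongest around days 3–5, yet the polymer can remain undetectable, making working constructs look inactive. For that pathway, one would re-infiltrate the same areas on day 5 and harvest on day 13, instead of sampling early for fear of harming the host.

Question 2. Does this student need to repeat her experiment on a longer schedule?

Answer. No, she does not. Her product is citramalate, a soluble compound made in one enzymatic step, and it can be measured by day 5. Her own reference confirms that enough has formed. The shared host, compartment and instrument do not make the PHB timing relevant. Another infiltration and eight more days would add work to solve a problem that she does not have.

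Question 3. How should she find the best variant?

Answer. She should analyze her existing samples in the usual way. First, she divides each citramalate peak area by that of the internal standard and converts the ratio to an amount using authentic citramalate standards. She dilutes and reruns any extract above the calibration range. Next, she corrects for dilution, divides by tissue mass and compares the values with the empty-vector background. Treating each plant as one replicate, she then plots the values and calculates a mean and confidence interval for each variant. She tests the differences by analysis of variance with Tukey comparisons, transforming the data if their spread requires it. Finally, she reports the leading variant, or a tie if the data cannot separate them. Her conclusion concerns yield in leaves on day 5, which may reflect enzyme abundance as well as catalytic ability.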